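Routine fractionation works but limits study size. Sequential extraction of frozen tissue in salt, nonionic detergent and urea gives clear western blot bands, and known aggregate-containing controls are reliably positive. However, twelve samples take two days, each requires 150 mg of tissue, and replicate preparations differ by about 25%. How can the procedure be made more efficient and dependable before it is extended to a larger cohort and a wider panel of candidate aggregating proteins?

The best gain is likely to come from a smaller, shorter version of the existing extraction, with standardized homogenization. Aim for 20 to 30 mg of tissue and two fractions, detergent-soluble and urea-soluble, keeping a separate salt step only if that fraction answers a question.

First, locate the variation by splitting one homogenate into several preparations and loading one finished extract repeatedly. Scatter among repeat lanes implicates the blot, additional scatter among preparations implicates extraction, and agreement in both points to tissue sampling. Sampling matters more as pieces shrink, so pulverize a larger frozen piece and aliquot the powder.

Homogenize 24 samples at a time in a chilled bead mill, using ten volumes of buffer with protease inhibitors, then add detergent. Benzonase with magnesium reduces the DNA that makes pellets sticky. Equalize protein concentrations, save an input, extract for 30 minutes and spin at the established force. Wash once, leaving the same small volume above each pellet, and sonicate in 50 to 100 µL of fresh urea buffer without heating. This should fit into one day.

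Compare the old and new methods on six to eight samples, including weak positives and negatives. Replicate variation of 10 to 15% is a reasonable target. For the cohort, balance groups across batches, include an aliquot of pooled reference homogenate in each, and express insoluble signal relative to input within the linear detection range. Housekeeping proteins are unreliable pellet loading controls.

For a handful of candidates, two-color fluorescent westerns are sufficient. Dot blots or ELISAs suit large sample numbers, provided the antibodies are specific and the urea is diluted to a tolerated level. Beyond about ten candidates, data-independent mass spectrometry of pellets and inputs is usually more efficient, with westerns reserved for confirming hits.

If a candidate binds the cytoskeleton, its signal in this mild pellet may mainly reflect functional protein and could fall even as aggregates increase. Positive controls will not reveal this. Judge such candidates from a harsher preparation (for example, dense sucrose, 1 M NaCl and repeated 0.5% sarkosyl washes), checking that it removes actin or the relevant partner and retains a known aggregate. Keep the milder method for the rest, since harsh washes lose some real aggregates.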